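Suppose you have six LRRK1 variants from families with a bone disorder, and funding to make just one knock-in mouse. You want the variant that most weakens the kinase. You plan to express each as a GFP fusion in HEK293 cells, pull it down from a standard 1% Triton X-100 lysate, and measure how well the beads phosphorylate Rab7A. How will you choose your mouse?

Look at that Triton. It leaves GFP-LRRK1 less active than CHAPS or digitonin would, while delivering about as much protein. Your pull-downs will look lovely, yet even your wild-type reference will read low, and you would be staking a mouse on telling weak signals apart. So lyse every sample in 0.3% CHAPS, and allow no Triton in the washes. Divide phospho-Rab7A by total Rab7A, then by the LRRK1 signal, with a kinase-inactive sample marking background. Make your mouse with the variant that consistently ranks lowest in those preparations.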